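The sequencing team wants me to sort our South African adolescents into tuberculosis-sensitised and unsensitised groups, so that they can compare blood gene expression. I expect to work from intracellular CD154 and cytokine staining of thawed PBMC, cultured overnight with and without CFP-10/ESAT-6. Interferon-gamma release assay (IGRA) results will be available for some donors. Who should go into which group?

Grouping on CD154 could blur the whole comparison. After background subtraction, it shows up in over half of such adolescents yet to convert their IGRA, and it lacks the significant rise that IFN-γ, TNF and IL-2 show afterwards. As this varies among labs, I'll compare our IGRA-negative and IGRA-positive donors before giving it any say.

For now, I'll count CD4 cells with any of those cytokines. Donors enter the sensitised group only when that frequency at least triples with peptide and the MIMOSA mixture model gives a false discovery rate of 0.01 or below.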